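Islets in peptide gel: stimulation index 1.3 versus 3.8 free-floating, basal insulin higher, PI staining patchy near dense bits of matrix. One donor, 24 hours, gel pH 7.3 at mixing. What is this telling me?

Most likely some islets are injured and leaking insulin, and higher basal release shrinks the stimulation index by itself. If you brought an acidic peptide like PuraMatrix to pH 7.3 with base, suspect that step first: it forms compact aggregates that may damage cells, fitting your PI pattern. Uneven gelation can also cause local acid or salt exposure, compression or poor oxygen supply, although general acid injury is unlikely at that pH.

The gel may also be distorting the assay, since it slows washout and carries insulin into the basal sample while delaying the stimulated peak. Compare absolute values: preserved stimulated release with high basal suggests leakage or carryover, while reduced stimulated release suggests dysfunction or trapping. One donor at 24 hours can't establish that the material is incompatible.

Next time, sonicate the peptide, mix it evenly before gently adding islets, and cast thin, sparsely loaded gels at a lower concentration. Compare your preparation with unneutralized peptide, mixed with islets in HBSS and promptly buffered with medium, since islets may not tolerate even brief acidity. Extend the low glucose washes, run low, high, then low glucose with longer collections, and normalize to DNA or insulin content.

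Include free islets, islets put through the same handling without peptide, and cell-free gel spiked with insulin to measure recovery. Stain at one and 24 hours, with a nuclear counterstain to exclude PI sticking to matrix. Early death points to mixing or aggregates, while later central death points to hypoxia. Repeat with two more donors, and if injury persists, try seeding onto preformed gel or using alginate.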